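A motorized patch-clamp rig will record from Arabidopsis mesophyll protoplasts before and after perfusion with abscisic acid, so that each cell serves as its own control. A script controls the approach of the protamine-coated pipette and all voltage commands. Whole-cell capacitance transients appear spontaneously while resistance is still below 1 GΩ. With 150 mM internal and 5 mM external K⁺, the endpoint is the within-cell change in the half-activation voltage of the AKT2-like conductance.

**Acquisition.** The script will command 0 mV before contact, throughout settling and perfusion, and for 20–30 seconds between sweeps. Any automatic switch to a negative sealing voltage will be disabled. In protoplasts that open before a gigaseal forms, sustained negative voltage often causes an escalating inward current and cell loss, which would leave pairs incomplete. Brief negative pulses are tolerated.

**Acceptance.** Baseline recording will start once the holding current has declined to a steady level, usually within ten minutes. Small steps will verify access and input resistance, since bad seals also pass little current near zero.

**Endpoint.** One-second steps from +120 to −160 mV, spaced by 20 mV, will each end in a 30 ms ramp from +70 to −70 mV. Slopes of linear ramps, divided by membrane area, will be fitted against junction-corrected step voltage with a Boltzmann function plus constant background. Leak subtraction will be omitted because most of the gated conductance can be active at the hold.

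**Uncertainty.** Support for this hold comes from a single laboratory, so we will log drift and survival during commissioning.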